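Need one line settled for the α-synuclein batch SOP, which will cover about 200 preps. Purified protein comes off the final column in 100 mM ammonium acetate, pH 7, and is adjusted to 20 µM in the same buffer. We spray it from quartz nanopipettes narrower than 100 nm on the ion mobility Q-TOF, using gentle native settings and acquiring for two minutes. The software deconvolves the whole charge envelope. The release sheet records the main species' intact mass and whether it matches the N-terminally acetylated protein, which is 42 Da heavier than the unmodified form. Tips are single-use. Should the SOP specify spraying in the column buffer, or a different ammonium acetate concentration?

Start with what the release sheet needs, which is a mass good enough to separate about 14,460 Da from about 14,502 Da. At a charge of ten, those forms sit 4.2 m/z units apart, an easy gap for a Q-TOF. The buffer only needs changing if it could hide that gap or imitate it.

Imitation would come from adducts, which are small species that stay attached to the protein. One potassium adds 38 Da and two sodiums add 44 Da, both near the acetyl shift. However, the instrument can distinguish those masses on a protein this small, and sodium normally gives a ladder with a step at 22 Da. Very narrow tips also make tiny droplets that carry little salt, so an adduct is unlikely to become the main species. Diluting the ammonium acetate would not improve that protection.

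The buffer itself could linger under gentle settings, but ammonium adds 17 Da and acetic acid adds 60 Da, so neither matches. Both are volatile, and 100 mM is an ordinary concentration for native spraying. It will not acetylate the protein either.

You might also wonder about shape, because α-synuclein is disordered, and ionic strength and tip size can shift its charge states and mobility profile. That would matter if you were reporting conformations. Here the software combines the whole envelope, and every charge state gives the same underlying mass.

Finally, narrow tips can clog, but 20 µM purified protein sprayed for two minutes is undemanding, and a blockage shows up as lost signal. Single-use tips remove carryover, while changing buffer would add handling to 200 preps without improving the answer.

Keep the column buffer. The SOP line should read: "Spray at 20 µM protein in 100 mM ammonium acetate, pH 7, without further buffer exchange." I am confident this suits the identity check.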